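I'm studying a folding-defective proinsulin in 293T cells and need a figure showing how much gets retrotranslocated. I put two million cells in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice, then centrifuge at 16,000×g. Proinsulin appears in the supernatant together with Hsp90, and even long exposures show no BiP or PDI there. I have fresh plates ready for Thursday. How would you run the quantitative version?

A 16,000×g supernatant contains small transport vesicles as well as cytosol, even when the resident proteins BiP and PDI stay in the pellet. Proinsulin can ride inside them, so your present band gives the most that could be free in the extract.

On Thursday, do the following.

1. Fractionate as before, saving the pellet and some supernatant.
2. Ultracentrifuge the rest at 100,000×g for 30 minutes at 4°C, and keep both fractions. This is the essential addition.
3. Blot everything. The final supernatant should have Hsp90 but no ERGIC-53, BiP or PDI.
4. Incubate portions of each supernatant with 0.3 mg/ml trypsin for one hour at 4°C, with and without Triton X-100. Proinsulin digested only with detergent was enclosed.
5. Adjust for cell equivalents and divide the final supernatant signal by the total in that supernatant and both pellets.

You could lose little of the band or nearly all of it. Only limited qualitative evidence exists, so let your own fractions decide. Before calling the remainder retrotranslocated, confirm signal peptide cleavage, because protein that never entered the ER is also cytosolic.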